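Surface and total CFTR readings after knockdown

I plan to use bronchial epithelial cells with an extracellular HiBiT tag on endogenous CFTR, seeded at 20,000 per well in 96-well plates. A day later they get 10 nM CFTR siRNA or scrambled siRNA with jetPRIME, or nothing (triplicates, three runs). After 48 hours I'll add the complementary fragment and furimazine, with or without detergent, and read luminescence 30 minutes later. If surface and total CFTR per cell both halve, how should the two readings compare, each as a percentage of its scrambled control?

I start from what HiBiT detection needs. It works most easily with a well-expressed, accessible tag on intact cultured cells, where the complementary fragment stays outside unless detergent lets it in. Light is then proportional to the accessible tag. So I ask whether endogenous CFTR in an epithelial layer meets those conditions.

Access is my first thought, because bronchial cells can form tight junctions that keep a protein reagent away from their basolateral surface. But CFTR is mainly apical and faces the reagent. Even incomplete access would cancel against the scrambled control, unless knockdown substantially changed the accessible fraction, which I have little reason to expect over 48 hours.

I also wonder whether leaky cells could expose internal CFTR to the surface reagent. Both siRNA groups receive the same transfection, though, and the untreated wells will help reveal toxicity. Moreover, if surface and total both halve, the internal pool halves too, so equal leakiness leaves the percentage unchanged.

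Abundance is the least certain property, since endogenous CFTR is fairly scarce and reagent background will not halve with it. If background made up 10% of the scrambled signal, a true halving would read as 55%. It would have to make up half the signal to give 75%. The surface reading is more exposed to this, but the assay's background is low, so I would expect a modest shift at most. Untagged cells with each reagent would provide the blanks to subtract.

I therefore expect both readings to be about 50% of their own scrambled controls, given similar cell numbers. The detergent wells will probably be brighter in raw counts, but differences in pool size and buffer efficiency cancel within each comparison. The normalised surface-to-total ratio should be about one, consistent with less CFTR and an unchanged share at the surface.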